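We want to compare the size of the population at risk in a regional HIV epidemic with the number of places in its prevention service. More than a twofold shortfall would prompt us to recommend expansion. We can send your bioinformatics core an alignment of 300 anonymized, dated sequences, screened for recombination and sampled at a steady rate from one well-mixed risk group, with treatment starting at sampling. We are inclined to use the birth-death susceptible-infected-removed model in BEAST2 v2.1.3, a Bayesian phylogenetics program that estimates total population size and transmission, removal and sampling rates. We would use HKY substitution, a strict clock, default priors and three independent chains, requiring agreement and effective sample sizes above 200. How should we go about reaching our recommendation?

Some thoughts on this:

The recommendation hinges on total population size, so where would that number come from? Sequences inform a genealogy of infected people. Uninfected people enter only through the slowing of transmission as susceptibles are depleted. If 1,000 people have been infected, the susceptible fraction is 90 percent in a population of 10,000 and 97.5 percent in one of 40,000. A fourfold difference in size thus changes transmission by only about eight percent, which 300 sequences could easily fail to resolve.

Would stronger depletion rescue the estimate? Only partly, because the sampling parameter also sets the scale. Three hundred samples could be 30 percent of 1,000 infections or 3 percent of 10,000, and transmission, removal and sampling rates trade off against one another. Steady sampling does not reveal that proportion. The default priors then do more than start the analysis, since they can effectively choose the population size. Three agreeing chains with effective sample sizes above 200 would simply reproduce that choice precisely.

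Does treatment cause trouble by ending transmission at sampling? No, that matches the model's assumption, just as the well-mixed group does. Could HKY or the strict clock distort the timescale? Somewhat, but modest errors in branch lengths within one regional epidemic seem minor beside an unanchored population scale.

So the serious risk is a well-converged estimate that falls on either side of the twofold threshold because of its priors. I am confident that this weakness matters, although I cannot predict the direction of the error.

I would base the recommendation on an independent estimate of the risk group, using a service multiplier or capture-recapture, and recommend expansion if its plausible range lies above twice the available places. Treat the BEAST2 estimate as supporting evidence only if its conclusion survives substantially different population-size and sampling priors. The default analysis alone should not decide for or against expansion.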